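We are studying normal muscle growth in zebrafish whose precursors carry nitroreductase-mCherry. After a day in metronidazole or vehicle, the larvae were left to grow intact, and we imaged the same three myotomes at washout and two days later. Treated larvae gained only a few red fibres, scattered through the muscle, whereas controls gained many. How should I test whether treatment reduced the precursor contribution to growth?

Go ahead with a straightforward count. Fibres can turn red without fusion when ablation is combined with wounding, probably because damaged fibres absorb mCherry from dying cells. Your larvae grew intact, so the injury that this requires is absent.

For each larva, count the fibres that are red at two days but were not red at washout. Compare these totals between treated and vehicle groups, scoring blind and treating each larva as one replicate. You can read the newly red fibres as precursor contribution, and a lower total as a reduction in it.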